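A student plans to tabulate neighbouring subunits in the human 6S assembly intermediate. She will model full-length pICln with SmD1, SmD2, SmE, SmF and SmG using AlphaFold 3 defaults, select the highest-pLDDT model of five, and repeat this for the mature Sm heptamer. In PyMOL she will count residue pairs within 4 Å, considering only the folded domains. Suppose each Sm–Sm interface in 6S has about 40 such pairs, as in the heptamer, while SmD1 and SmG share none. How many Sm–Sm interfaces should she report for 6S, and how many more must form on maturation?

The count follows from the order of subunits around each ring. In 6S, the five Sm proteins form an arc running SmD1–SmD2–SmF–SmE–SmG, and pICln closes the ring by bridging SmD1 and SmG. Five subunits in an arc make four interfaces with each other. The two involving pICln are not Sm–Sm interfaces.

Could AlphaFold have misplaced the subunits? To change the count, it would have to break a real interface or invent one. The Sm fold is small and highly conserved, and neighbours join through the same pairing of strands β4 and β5. Her models give about 40 residue pairs per interface in both complexes, with none between SmD1 and SmG, just as the established architecture requires. The least reliable regions, the flexible tails and disordered parts of pICln, are excluded from her count. Small coordinate errors might shift a few pairs across the 4 Å cutoff, but they would not turn 40 into zero, so the count stands.

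The mature heptamer is a closed ring with seven interfaces. On maturation, pICln leaves and SmB and SmD3 fill the gap, while the four existing interfaces are retained.

She should report **four Sm–Sm interfaces in 6S** (SmD1–SmD2, SmD2–SmF, SmF–SmE and SmE–SmG), with **three more in the mature ring** (SmD1–SmB, SmB–SmD3 and SmD3–SmG), of which SmB–SmD3 arrives already formed as a dimer.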